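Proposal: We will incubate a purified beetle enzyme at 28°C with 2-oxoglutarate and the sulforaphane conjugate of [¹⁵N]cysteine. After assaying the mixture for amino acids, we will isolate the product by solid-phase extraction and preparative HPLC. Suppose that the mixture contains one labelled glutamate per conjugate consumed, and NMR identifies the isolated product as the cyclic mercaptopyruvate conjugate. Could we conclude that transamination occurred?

Review: Inferring a reaction from a purified product gives me pause, because molecules can go on changing during isolation. In beetle fecal extracts, this very product forms spontaneously from a 4-amino analogue, one dalton lighter, that retains the cysteine nitrogen. Its isolation alone therefore cannot establish transamination.

That artefact, however, requires a precursor still carrying the nitrogen when cleanup begins. Your supposed balance leaves none, since every consumed molecule has already passed its label to glutamate. Such a transfer is transamination by definition. The conclusion would be sound, and I recommend isolating the product as proposed.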